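Find few bacteria inside macrophages, and you might declare that the cells killed them. But some isolates escape alive, only to die in the antibiotic added to the medium, and their departure gets scored as clearance.

Likewise, a tagged protein can be almost undetectable in plant peroxisomes while the RNA it carries piles up inside these organelles. Import works, and the carrier is possibly degraded or expelled afterward. Both measurements capture only what stays.

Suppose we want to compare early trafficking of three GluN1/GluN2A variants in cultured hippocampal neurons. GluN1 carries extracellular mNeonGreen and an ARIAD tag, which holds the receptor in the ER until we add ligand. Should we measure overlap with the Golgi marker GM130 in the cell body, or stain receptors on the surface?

The Golgi, like the macrophage, can be vacated, while surface receptors, like the delivered RNA, testify to a completed journey. Golgi counts could make healthy receptors seem retained.

In HEK293 cells, GluN1/GluN2A can surface within 60 minutes with no detectable Golgi enrichment, though GluN1/GluN3A shows it. Brief residence is an unproven explanation, and laboratories report mixed results. For neurons, we have only a suspicion.

Favour the surface, then, but pilot both. Sample wild type at 0, 30, 60 and 120 minutes, with GluN1/GluN3A as the Golgi control. If that control rises while your receptor increases only at the surface, compare variants by unpermeabilized staining, at 60 minutes if the pilot supports it.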